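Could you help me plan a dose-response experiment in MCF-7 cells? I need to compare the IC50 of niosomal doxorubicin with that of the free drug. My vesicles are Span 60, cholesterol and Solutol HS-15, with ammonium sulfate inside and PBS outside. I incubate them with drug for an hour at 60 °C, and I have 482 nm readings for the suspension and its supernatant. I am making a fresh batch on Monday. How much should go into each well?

Change two things before calculating doses: load at room temperature, and replace the outside PBS with pH 9 Tris. These niosomes take up doxorubicin without heat, and 60 °C appears to dissipate the gradient that accumulates it. Even unheated, PBS gives only about half the entrapment of Tris. Most of your drug is probably still outside, so dosing that suspension would largely compare free drug with itself.

1. Make Monday's film at 55:35:10 Span 60:cholesterol:Solutol by moles, and hydrate it with 120 mM ammonium sulfate.
2. Sonicate and extrude while the vesicles are empty, as sizing can spill cargo.
3. Shortly before adding drug, move them into 0.1 M Tris, pH 9.0.
4. Add 0.5 mL of 1 mg/mL doxorubicin in saline to 4.5 mL of vesicles. About 5 mg of membrane material is a reasonable first choice.
5. Leave the tube dark and unstirred at room temperature. Test it at 15, 30 and 60 minutes, because uptake can peak and decline.
6. Each time, keep some suspension whole and immediately spin some at 4 °C. Dilute suspension and supernatant identically in 1:1 isopropanol and Tris, and read against matched standards at 482 nm. Your percent entrapment is 100 × (1 − supernatant concentration/total concentration).
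7. Run Tris-filled vesicles alongside to measure uptake that needs no gradient. Also spin drug without vesicles and check total drug before and after, since alkali can precipitate or degrade it.
8. Remove free drug, which may still be a third or more, and transfer the vesicles into a buffer suitable for cells.

Now assay the purified stock. The volume per well equals the target concentration multiplied by the final well volume, divided by that stock concentration. Include matching empty-vesicle wells.

The evidence for these loading conditions is modest, so try your old recipe on a small portion of the same batch.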